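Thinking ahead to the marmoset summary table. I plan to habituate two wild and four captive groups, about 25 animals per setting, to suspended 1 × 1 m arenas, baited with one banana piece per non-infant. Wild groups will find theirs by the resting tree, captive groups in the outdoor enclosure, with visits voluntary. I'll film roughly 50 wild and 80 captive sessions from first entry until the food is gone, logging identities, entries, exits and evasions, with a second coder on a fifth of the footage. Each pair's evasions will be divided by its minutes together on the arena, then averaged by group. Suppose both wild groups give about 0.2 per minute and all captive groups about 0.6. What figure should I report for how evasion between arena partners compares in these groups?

The rates give 0.6 divided by 0.2, or three, provided that a minute together means much the same in both settings. Arena size, food per animal and coding are matched. Session numbers and lengths differ, but dividing by each pair's shared minutes removes the extra opportunity to observe evasions. If evasions cluster early in feeding, pace could still matter somewhat, but ending every session when the food is gone keeps idle time from diluting either rate.

Voluntary attendance does not necessarily cancel. Wild animals might avoid a rival by staying away, leaving more tolerant pairs on the arena. That could matter for a claim about avoidance throughout daily life, but the quantity requested concerns animals actually sharing the arena, which is exactly what is measured. It may help explain the difference without making the figure wrong.

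The table should report that evasion between arena partners was about three times as frequent in the captive groups: 0.6 versus 0.2 per pair-minute together, a difference of 0.4. All four captive groups exceeded both wild groups. The figure describes these six groups, without establishing that captivity itself caused the difference.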